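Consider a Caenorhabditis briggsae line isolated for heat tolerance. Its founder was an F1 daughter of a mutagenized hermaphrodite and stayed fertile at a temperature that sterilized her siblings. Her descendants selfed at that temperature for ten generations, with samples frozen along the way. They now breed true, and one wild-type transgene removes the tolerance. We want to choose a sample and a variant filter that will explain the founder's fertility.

Such a line begins with new mutations in single copies, which selfing then sorts. Suppose the founder was a/+; b/+, with two recessive defects jointly giving tolerance. Suppose also that a/a suffices and b/b leaves no offspring. Heat then favors a/a, making b dispensable.

Follow b without further selection or linkage. After n selfings, heterozygotes have relative weight 1/2^n, and noncarriers have weight (1 − 1/2^n)/2. Dividing the first by their sum gives the carrier share among fertile animals:

**Carrier share = 2/(2^n + 1).**

This is about 6% at five generations and 0.2% at ten, and the allele fraction is half as large. Selection and linkage slow the decline without necessarily stopping it. Late homozygous calls therefore reveal only a, and rescue agrees with them.

It follows that we should sequence the earliest sample against its parent and keep heterozygous calls, including weak ones in essential genes. The algebra shows possibility, and real evidence is scant. We check by rebuilding a/+, b/+ and the double heterozygote at the original temperature. If a/+ matches the founder, no partner is needed.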